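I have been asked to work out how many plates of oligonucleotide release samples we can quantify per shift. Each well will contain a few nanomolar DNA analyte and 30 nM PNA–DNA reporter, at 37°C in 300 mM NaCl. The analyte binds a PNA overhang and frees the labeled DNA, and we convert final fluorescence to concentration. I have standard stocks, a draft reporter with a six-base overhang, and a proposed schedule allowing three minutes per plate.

My throughput depends on when the wells finish. Three minutes assumes all-DNA behavior, with rates saturating near 10⁶ M⁻¹s⁻¹ at six toehold bases. Displacement from PNA keeps accelerating through ten bases and still only approaches 10⁵ M⁻¹s⁻¹, so I will specify ten. Using t90 ≈ 2.3/(kR) with R = 30 nM, I get 13 minutes at best, or 43 minutes at a cautious 3 × 10⁴ M⁻¹s⁻¹. I will provisionally allow an hour per plate. Because rates vary with sequence, I will time a standard against an independently established endpoint before promising any capacity.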